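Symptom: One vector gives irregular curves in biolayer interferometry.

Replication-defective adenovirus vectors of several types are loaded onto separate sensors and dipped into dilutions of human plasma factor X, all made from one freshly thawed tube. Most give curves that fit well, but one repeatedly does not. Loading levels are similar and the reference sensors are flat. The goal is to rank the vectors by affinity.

Plasma-derived factor X can contain active factor Xa, which interferes with only some adenovirus types. Good curves on the other sensors therefore do not clear the tube. Incubate the stock with the irreversible inhibitor GGACK at 125 µM for 30 minutes on ice, dialyze into cold calcium-containing assay buffer, and recheck its concentration. Repeat every vector with this material on newly loaded sensors, since any proteolytic damage would persist. Support for this cause is anecdotal, so run mock-treated protein on separate sensors to see whether inhibition explains any change.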